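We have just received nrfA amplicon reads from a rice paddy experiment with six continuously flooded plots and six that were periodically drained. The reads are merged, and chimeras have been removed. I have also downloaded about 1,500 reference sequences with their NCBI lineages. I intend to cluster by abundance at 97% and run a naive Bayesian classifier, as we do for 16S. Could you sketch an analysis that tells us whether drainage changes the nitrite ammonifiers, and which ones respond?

Rewrite the reference labels before you classify. An nrfA clade can span several phyla, so plain lineages split the bootstrap votes among unrelated organisms and can leave many OTUs named only as Bacteria.

1. Assign each reference gene copy to a published clade, using a protein tree containing known members. Never go by the organism's name, and mark doubtful placements as unassigned.
2. Retain environmental clones that fall within clades, padding their empty ranks.
3. Attach the clade to every rank: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Votes can then agree on a clade even when they disagree on the phylum.
4. Cluster with OptiClust at 97%. Greedy clustering by abundance can swallow distinct sequences, coarsening names and hiding a drainage effect.
5. Run classify.seqs on the representatives, starting at a bootstrap cutoff of 50.
6. Test drainage by PERMANOVA on the full table across about ten rarefactions. Then test individual OTUs, reporting each responder's clade and deepest supported taxon.

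The accuracy of these extra names is not established, so tune the cutoff on held-out references and confirm the main responders on the tree.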